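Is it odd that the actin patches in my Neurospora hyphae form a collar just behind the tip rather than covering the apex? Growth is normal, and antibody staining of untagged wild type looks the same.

No, that's the normal arrangement in a growing Neurospora hypha. Actin patches mark sites of endocytosis, and they concentrate in a subapical collar, as they do in Aspergillus and other filamentous fungi. The apex itself is devoted mainly to secretion, with vesicles delivered through the Spitzenkörper, while the collar retrieves excess membrane and recycles proteins that drift back as the tip advances. With normal growth and the same pattern in untagged wild type, you already have the controls you need and can carry on.

If you're going on to image or quantify it, a few things are useful:

1. Take a medial plane for measuring position, where the collar appears as two cortical bands starting a few micrometres behind the apex. A z-stack at about 0.3 to 0.5 µm spacing shows the full ring, though a fast tip can move appreciably during acquisition.

2. For patch dynamics, focus on the cortex nearest the coverslip and start at one or two frames per second, because patches are short lived. Keep the light low enough that extension stays steady.

3. Measure the distance from the apex to peak collar intensity, and record extension rate and hyphal width alongside it. Compare hyphae of similar age, since germlings can have patches much closer to the apex than mature leading hyphae do.

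4. Depending on your probe, you may also see an actin spot in the Spitzenkörper core and cables running back from the tip. Lifeact can show these, whereas patch markers such as fimbrin mainly show the collar. A few micromolar FM4-64 will label the Spitzenkörper if you want a landmark.

The collar also makes a handy health check during imaging. If patches spread into the apex or the ring disperses, the hypha has usually slowed or stopped, often from handling or illumination. Let an inverted agar block recover for 15 to 30 minutes after mounting, and choose tips that are still extending.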